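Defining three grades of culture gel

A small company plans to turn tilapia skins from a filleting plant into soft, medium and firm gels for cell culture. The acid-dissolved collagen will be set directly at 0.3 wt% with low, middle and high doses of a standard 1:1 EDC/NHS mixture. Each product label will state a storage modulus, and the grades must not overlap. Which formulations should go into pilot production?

Reformulate with one mole of NHS per ten of EDC before choosing doses. Equal amounts, or half as much NHS, unaccountably shrink the available stiffness range and make the dose response nonlinear, leaving less room for distinct grades.

For the soft grade, use final concentrations of 22 mM EDC and 2.2 mM NHS, giving about 150 Pa. Medium takes 50 and 5 mM for about 800 Pa, and firm takes 100 and 10 mM for about 1,500 Pa. A 10 mM EDC gel is too unstable to sell, while 150 to 200 mM consumes extra reagent to reach only about 1,650 Pa.

Blend the unneutralized collagen with aqueous EDC, NHS and NaCl, all ice-cold. Allow it to set overnight at 25 °C, followed by six PBS washes of 40 minutes.

Collagen from another delivery of skins will perhaps give other values, so qualify each lot in triplicate at 37 °C after 24 hours, requiring storage modulus above loss modulus. Correct off-target doses from that lot's curve, and reexamine ratio and collagen content if the grades crowd together. Send the three formulations that pass into pilot production.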